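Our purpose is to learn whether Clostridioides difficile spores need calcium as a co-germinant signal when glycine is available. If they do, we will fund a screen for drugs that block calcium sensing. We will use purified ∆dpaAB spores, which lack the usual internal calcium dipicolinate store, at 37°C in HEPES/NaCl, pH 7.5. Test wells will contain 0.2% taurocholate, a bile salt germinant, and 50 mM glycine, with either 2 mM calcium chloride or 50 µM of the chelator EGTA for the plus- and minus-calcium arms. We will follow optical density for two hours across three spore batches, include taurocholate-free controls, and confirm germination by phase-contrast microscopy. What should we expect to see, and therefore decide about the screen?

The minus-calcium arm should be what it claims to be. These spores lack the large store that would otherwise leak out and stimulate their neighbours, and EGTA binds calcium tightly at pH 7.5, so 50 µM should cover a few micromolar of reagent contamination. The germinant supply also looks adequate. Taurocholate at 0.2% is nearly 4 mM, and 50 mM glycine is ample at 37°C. Yet is a calcium-free well the comparison we need? Our drugs would block sensing and leave the ion present, whereas EGTA withdraws it from every process at once. Failure in that arm would not tell us which process needed it.

Logic takes us only as far as that ambiguity. It took experiments on these spores, so far limited in scope, to find that even low-micromolar chelator inhibits their germination, apparently because trace calcium serves a purpose separate from signalling. With the background left alone, this glycine mixture usually produces a small response, roughly a tenth of the optical density within an hour. A short EGTA dilution series starting at zero would reveal the difference.

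We should thus anticipate a clear response with calcium and a nearly flat EGTA curve, and commit no money on that basis. Our minus arm should simply omit calcium chloride, with the planned microscopy confirming any small fall. We are fairly confident that it will germinate, showing that the calcium signal is dispensable and removing the case for the screen.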